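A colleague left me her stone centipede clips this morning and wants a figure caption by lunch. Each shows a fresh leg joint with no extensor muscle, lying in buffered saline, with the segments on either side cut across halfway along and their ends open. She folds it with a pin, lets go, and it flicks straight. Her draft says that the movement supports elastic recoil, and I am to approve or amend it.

Could fluid be doing the pushing? That happens when a whole detached leg retains hemolymph behind a narrow basal segment, so that folding it builds pressure. Her preparation, though, is a single joint open on both sides. Displaced fluid simply escapes into the bath, and the ordinary reading holds. I see no reason to ask for more dissections. I will approve the caption as follows: "The isolated joint extends rapidly on release, supporting elastic recoil of the joint tissues."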